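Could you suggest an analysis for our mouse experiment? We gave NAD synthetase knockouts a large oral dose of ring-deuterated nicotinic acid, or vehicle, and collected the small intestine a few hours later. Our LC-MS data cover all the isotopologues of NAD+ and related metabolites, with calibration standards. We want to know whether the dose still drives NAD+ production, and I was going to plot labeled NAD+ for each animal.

Base your answer on the absolute rise in total and unlabeled NAD+ over vehicle. The enzyme BST1 can replace the labeled base of nicotinic acid riboside (NAR) with endogenous nicotinamide. The resulting nicotinamide riboside (NR) becomes unlabeled NAD+ without synthetase, so your plot could miss nearly everything.

Calculate Δ = mean(dosed) − mean(vehicle) per milligram of tissue, with confidence intervals, for unlabeled, labeled and total NAD+. A positive Δtotal shows expansion. If Δunlabeled roughly matches it, and labeled NAR and unlabeled NR both rise, base exchange is supported. Without those intermediate changes, reduced consumption remains possible.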